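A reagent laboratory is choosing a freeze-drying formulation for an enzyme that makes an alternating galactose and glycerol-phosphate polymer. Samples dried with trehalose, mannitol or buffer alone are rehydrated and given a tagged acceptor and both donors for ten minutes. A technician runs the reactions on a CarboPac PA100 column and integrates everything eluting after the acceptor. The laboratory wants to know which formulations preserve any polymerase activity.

**Question 1. Can a formulation with no later peaks be recorded as inactive?**

No. A weakened preparation may make only short chains. Galactose pulls these earlier and glycerol-phosphate pushes them later, so even five complete repeats can leave the product almost under the acceptor peak.

**Question 2. How should the technician look for surviving activity?**

The technician should mix each quenched reaction 1:1 with 2 M sucrose and run a 25% polyacrylamide gel. It needs lanes for unreacted acceptor, fresh enzyme, and reactions lacking enzyme, acceptor or either donor. After fluorescence imaging and staining with Alcian blue and silver, an acceptor-dependent ladder or smear unlike the acceptor and single-transfer bands shows polymerization. Known short products should be run first, because the gel may not resolve every repeat.

**Question 3. What can the column still establish?**

It can show one transfer when only the next required donor is supplied, or long polymer after an overnight reaction with a hundredfold donor excess. Evidence for the hidden range covers one polymer family on this column type, so the known products should also be injected.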